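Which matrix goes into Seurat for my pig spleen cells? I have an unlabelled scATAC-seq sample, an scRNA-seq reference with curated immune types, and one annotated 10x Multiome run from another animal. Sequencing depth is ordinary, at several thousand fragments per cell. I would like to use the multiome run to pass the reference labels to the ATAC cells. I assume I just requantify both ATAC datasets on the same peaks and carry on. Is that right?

That will run, but try gene activity first. Although bridge integration was designed for peaks and needs no features shared with RNA, gene-level counts can produce more accurate labels. At your depth, each cell samples only a small fraction of its open sites. The benefit of pooling those scattered counts seems to exceed the cost of dropping distal enhancers.

Run Signac's `GeneActivity()` on the multiome and the query with the same pig annotation, covering the gene body and 2 kb upstream, and normalize both alike. You still use the multiome as the bridge. Compute its ATAC reduction from the new assay, project your query into that reduction, and transfer the labels as usual.

The advantage rests on narrow evidence from human marrow, so test it in your spleen data. Hold out some multiome cells, match their annotations to the reference categories, and predict them from ATAC alone with each input. Calculate the fraction misclassified within each type and average those fractions. With a single run, this check cannot reveal batch effects.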